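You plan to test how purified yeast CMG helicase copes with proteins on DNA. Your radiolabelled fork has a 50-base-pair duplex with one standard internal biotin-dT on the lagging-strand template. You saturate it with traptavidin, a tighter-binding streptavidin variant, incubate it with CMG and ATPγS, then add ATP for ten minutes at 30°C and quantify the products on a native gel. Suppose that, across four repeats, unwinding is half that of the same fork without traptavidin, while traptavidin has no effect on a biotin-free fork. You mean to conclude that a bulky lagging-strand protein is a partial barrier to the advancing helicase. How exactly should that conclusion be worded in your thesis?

What we would have on the gel is half as much separated strand after ten minutes. To produce that strand, CMG must load productively, start moving, pass the biotin position and finish the duplex. Our proposed sentence assigns the whole deficit to passage, so we need to see whether anything in the experiment isolates that step.

The controls do dispose of several worries. The biotin-free fork argues against free traptavidin poisoning CMG or a buffer effect, and comparing the same biotinylated fork accounts for the modified base. Saturation and tight binding make a large unoccupied population an unlikely explanation for the remaining product. Four repeats support the size of the effect, though they cannot locate its cause.

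The order of addition is harder to get past. Traptavidin is already on the DNA during the ATPγS incubation, when CMG is supposed to load. On a substrate this small, a tethered tetramer could hinder productive engagement at the junction, depending on the biotin's position. Half as many loaded helicases, all passing freely, would give the same endpoint as normal loading followed by half of them stalling. The biotin-free control cannot distinguish these, because it has no tethered protein at either stage. Nor does CMG's travelling on the leading-strand template settle it, since the complex is large and the other strand passes close by.

Even if the effect arises during movement, a single time point cannot separate a pause in every helicase from arrest of a subset. We can therefore claim inhibition by bound protein, with the barrier remaining an interpretation.

We should write: "Traptavidin pre-bound to the lagging-strand template reduced CMG-dependent unwinding by approximately 50% at ten minutes, in a biotin-dependent manner. This is consistent with a partial barrier, but the assay does not distinguish impaired loading or initiation from impeded progression." We can be confident of the inhibition, while its mechanism remains open.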